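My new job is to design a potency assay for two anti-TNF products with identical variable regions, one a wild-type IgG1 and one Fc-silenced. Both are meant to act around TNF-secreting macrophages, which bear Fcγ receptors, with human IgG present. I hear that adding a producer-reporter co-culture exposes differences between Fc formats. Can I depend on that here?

Ordinarily I would just premix with TNF, but that omits the producers. For IL-23, premixing makes the formats look equal, although wild type is about tenfold stronger alongside CD64-positive THP-1 producers. Co-culture reveals that difference. Expecting one for TNF, especially amid competing IgG, is only my hunch, and a dish may not predict tissue.

I'll titrate both products side by side in co-culture and conditioned medium, with one reporter, human IgG and an isotype control, covering both plateaus since either IC50 could drift. If only co-culture distinguishes them, it becomes my assay. Otherwise, I'll keep the premix.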